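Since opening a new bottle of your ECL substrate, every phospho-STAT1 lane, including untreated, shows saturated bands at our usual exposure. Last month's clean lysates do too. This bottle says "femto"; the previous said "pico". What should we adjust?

The substrate is almost certainly the cause, since femto formulations are far more sensitive than pico and can saturate even faint basal signal. The simplest fix is to go back to pico with your usual conditions. You can wash the existing membranes in TBST and redevelop them with it.

To use the femto bottle, try exposures of one to five seconds first. If those still saturate, dilute the HRP secondary to about 1:100,000 on the next blot, then dilute the primary about fivefold further if needed. Diluting the substrate itself gives less reproducible results.

Run last month's untreated and stimulated lysates alongside, with the imager's saturation warning on. A faint untreated band is fine, provided the stimulated one is much stronger and unsaturated.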